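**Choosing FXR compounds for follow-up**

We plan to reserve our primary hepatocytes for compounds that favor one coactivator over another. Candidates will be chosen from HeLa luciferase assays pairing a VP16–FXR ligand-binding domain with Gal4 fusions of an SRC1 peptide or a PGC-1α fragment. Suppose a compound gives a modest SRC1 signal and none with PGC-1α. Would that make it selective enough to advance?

Retest with and without cotransfected RXR before calling it selective.

1. Run both conditions on one plate, using unfused RXR and equal total DNA. Although Gal4 binds the DNA, even obeticholic acid shows no PGC-1α response here without added RXR.
2. Include vehicle, obeticholic acid and a weaker agonist, so you can compare baselines and induction.
3. Include empty VP16 with RXR to establish FXR dependence.
4. Count any FXR-dependent gain as recruitment in RXR's presence. Advance the compound as selective only if its preference survives while obeticholic acid recruits both coactivators.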